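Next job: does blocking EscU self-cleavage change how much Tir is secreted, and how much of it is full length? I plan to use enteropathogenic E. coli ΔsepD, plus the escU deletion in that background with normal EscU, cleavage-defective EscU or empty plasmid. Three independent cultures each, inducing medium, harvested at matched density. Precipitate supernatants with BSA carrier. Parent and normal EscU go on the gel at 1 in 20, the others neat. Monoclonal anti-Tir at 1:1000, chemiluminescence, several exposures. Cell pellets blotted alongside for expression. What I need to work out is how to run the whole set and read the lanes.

Let's imagine we reported less Tir, with more of it broken, and were wrong. The first place to look is the unequal loading. A neat lane reveals minor fragments that vanish at 1 in 20, while a saturated full-length band inflates the apparent fragment share. Pellet blots cannot see either effect. This could easily matter if we judged by eye, but our several exposures and a short dilution series deal with it.

Next, a little lysis could supply much of a weak Tir signal. The neat empty-plasmid lane measures that background, so we would be fooled only if the variant caused extra lysis. That is unlikely with similar growth, and reprobing for a cytoplasmic protein checks it.

Finally, Tir might be clipped after export or lost during precipitation. Carrier and identical handling limit the differences, but a small pool could suffer proportionally more. We should chill and clear the supernatants promptly, and avoid claiming where any clipping happened.

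So the design works. We run each replicate as a complete set on one gel, with parent and normal EscU at 1 in 20, and variant and empty plasmid neat. We add normal EscU at 1 in 10, 40, 80 and 160, extending the range if needed, and dilute in sample buffer after precipitation. Using unsaturated exposures, we measure the full-length band and all Tir-specific bands, subtract the empty-plasmid background at equivalent loading, and correct for dilution. Equal bands in the neat variant and 1 in 20 normal lanes mean about 5% secretion. We then compare the full-length fraction between lanes of similar total signal, remembering that we see only fragments retaining the monoclonal's epitope. If normal EscU restores the parent pattern and pellet Tir is comparable, we can attribute the differences to the cleavage defect, most likely seeing much less secreted Tir.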